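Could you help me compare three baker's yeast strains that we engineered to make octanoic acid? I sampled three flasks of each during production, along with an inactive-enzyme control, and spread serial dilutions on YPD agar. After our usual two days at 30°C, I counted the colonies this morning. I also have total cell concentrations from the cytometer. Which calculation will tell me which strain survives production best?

A colony becomes countable only after a cell recovers and divides many times. Product-stressed cells can take days to restart, and related strains can differ in that delay. Today's numbers therefore mix survival with recovery speed, and your apparent loser could be the best survivor.

Keep those plates, because the calculation has to wait.

1. Dot every colony on the plate base. Save all dilutions and protect them from drying.
2. Continue incubating alongside uninoculated plates, which will reveal contamination.
3. Mark and tally newcomers daily. Allow at least five days, and finish only when every strain has gone two consecutive days without any. This step matters most.
4. From plates ending with about 30–300 colonies, calculate CFU/mL = colonies / (mL plated × dilution fraction).
5. Divide by total cells/mL and rank the strains on that culturable fraction. List the days each needed separately.

The five-day guide rests on limited evidence from E. coli, so let your own daily tallies set the endpoint for yeast.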